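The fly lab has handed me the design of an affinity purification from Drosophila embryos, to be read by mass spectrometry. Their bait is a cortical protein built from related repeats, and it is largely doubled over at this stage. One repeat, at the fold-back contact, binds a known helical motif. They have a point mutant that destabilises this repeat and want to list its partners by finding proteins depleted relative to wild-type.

Filtering for depletion could discard the very partners they want. Wild-type may be a masked, low reference, and wrecking a repeat at the contact may uncover its relatives. Each site adds about its accessible fraction divided by its dissociation constant, below saturation, so several newly available repeats can outweigh one lost site. A true partner could be enriched in the mutant.

I will keep changes in both directions, use at least three independent preparations, and normalise to captured bait. I will also compare each bait with tag-only embryos, because ratios become unstable if wild-type lies near background.

To assign partners to the repeat, I will use it alone as bait, alongside the other repeats and including a predicted non-binder. These short pieces escape the fold-back. If the known partner rises with the mutant, I will check that removing its motif abolishes the rise. I have no basis for predicting the size of any gain, and attributing it to opening would require a separate activating mutation, tested alone and combined with theirs.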